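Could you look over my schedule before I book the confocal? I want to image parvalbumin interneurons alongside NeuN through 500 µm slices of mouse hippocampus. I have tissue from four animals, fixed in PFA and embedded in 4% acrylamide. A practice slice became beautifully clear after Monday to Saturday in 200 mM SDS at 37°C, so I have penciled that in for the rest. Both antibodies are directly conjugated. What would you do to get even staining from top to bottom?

The usual approach is to clear until the slice looks like glass, but antibody labeling can deteriorate while transparency is still improving. With your preparation, expect the best staining after one or two days and less depth by the third, probably from epitope damage. I would pencil in 48 hours instead of five days. Labs report mixed results and parvalbumin may behave differently, so run a pilot first.

Give neighboring slices from three mice one, two or three days in SDS. Wash them for a day in PBS with 0.2% Triton X-100, and warm them in it to 50°C for an hour. Apply each antibody at 5 µg/mL at room temperature for just 18–24 hours, because longer staining hides differences.

Collect complete stacks without changing settings. In every plane, mask the cells and calculate mean intensity inside minus mean intensity outside. Choose the duration that keeps both markers above half their peak furthest into the slice without sacrificing brightness. Then stain for three days and inspect the midplane before committing the remaining tissue.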